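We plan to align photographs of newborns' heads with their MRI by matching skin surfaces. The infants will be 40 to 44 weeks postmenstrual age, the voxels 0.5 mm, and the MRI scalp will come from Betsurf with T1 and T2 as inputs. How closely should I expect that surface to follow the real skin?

Your surface will be a compromise between two sources of unequal clarity, and such compromises can land further from the truth than the better source would alone. T2 shows newborn scalp less clearly than T1, and probably diverts the fit locally. The resulting mismatches could tilt your alignment or be mistaken for camera error.

As a rough guide from sparse evidence, expect a mean error near half a millimetre, with a twentieth of the surface off by about 2 mm or more, and occasional misses around a centimetre. Much of this is avoidable, even at term. Leaving T2 out can nearly halve the mean and bring the 95th percentile below a millimetre. Automatic T1 thresholding does about as well on average and shrinks the worst misses to several millimetres. Start with that, compare it with T1-only Betsurf against manual tracings, and align to whichever has the smaller tail errors.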